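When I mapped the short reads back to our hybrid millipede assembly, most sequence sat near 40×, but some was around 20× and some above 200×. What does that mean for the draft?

Most likely the draft is largely sound, with some heterozygous regions assembled twice and some repeats collapsed. Taking 40× as the normal diploid depth, 20× sequence is getting reads from only one chromosome copy, while 200× sequence represents five or more copies in one place.

The 20× portion is probably haplotigs, where the two alleles became separate contigs, inflating assembly size and gene counts. If you sequenced a male, some may be X or Y sequence that you should keep. Low-level contaminants, including gut microbes, can also land here. The quickest test is to align the assembly to itself with minimap2, since haplotigs have a similar partner also near 20×, whereas sex-linked contigs generally don't. Duplicated BUSCOs above roughly 3 to 5% also suggest haplotigs.

The sequence above 200× is most likely collapsed satellites, transposons or ribosomal DNA, followed by the mitochondrion and perhaps an abundant symbiont. Collapsed repeats are normal in a draft and can stay, but mask them for variant calling. Separate out the mitochondrial contig, which should be around 15 kb, or a multiple if assembled in tandem.

I'd first run mosdepth in 10 kb windows and total the bases in each class. Leave mapping quality unfiltered, because duplicated regions otherwise look artificially empty. Then use BlobToolKit to identify contaminants by GC, depth and taxonomy, and compare the remaining length with a GenomeScope estimate from 21-mers. An assembly that is oversized by about half the length of the 20× portion fits retained haplotigs well.

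If so, run purge_dups, checking that its cutoff between the haploid and diploid peaks falls near 30×. It can also discard high-depth contigs, so review what it removes. After remapping, the 20× peak and duplicated BUSCOs should shrink while completeness holds. If complete BUSCOs fall by more than about a percentage point, purge less aggressively. Where depth changes abruptly within a contig, check for spanning long reads before breaking it.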